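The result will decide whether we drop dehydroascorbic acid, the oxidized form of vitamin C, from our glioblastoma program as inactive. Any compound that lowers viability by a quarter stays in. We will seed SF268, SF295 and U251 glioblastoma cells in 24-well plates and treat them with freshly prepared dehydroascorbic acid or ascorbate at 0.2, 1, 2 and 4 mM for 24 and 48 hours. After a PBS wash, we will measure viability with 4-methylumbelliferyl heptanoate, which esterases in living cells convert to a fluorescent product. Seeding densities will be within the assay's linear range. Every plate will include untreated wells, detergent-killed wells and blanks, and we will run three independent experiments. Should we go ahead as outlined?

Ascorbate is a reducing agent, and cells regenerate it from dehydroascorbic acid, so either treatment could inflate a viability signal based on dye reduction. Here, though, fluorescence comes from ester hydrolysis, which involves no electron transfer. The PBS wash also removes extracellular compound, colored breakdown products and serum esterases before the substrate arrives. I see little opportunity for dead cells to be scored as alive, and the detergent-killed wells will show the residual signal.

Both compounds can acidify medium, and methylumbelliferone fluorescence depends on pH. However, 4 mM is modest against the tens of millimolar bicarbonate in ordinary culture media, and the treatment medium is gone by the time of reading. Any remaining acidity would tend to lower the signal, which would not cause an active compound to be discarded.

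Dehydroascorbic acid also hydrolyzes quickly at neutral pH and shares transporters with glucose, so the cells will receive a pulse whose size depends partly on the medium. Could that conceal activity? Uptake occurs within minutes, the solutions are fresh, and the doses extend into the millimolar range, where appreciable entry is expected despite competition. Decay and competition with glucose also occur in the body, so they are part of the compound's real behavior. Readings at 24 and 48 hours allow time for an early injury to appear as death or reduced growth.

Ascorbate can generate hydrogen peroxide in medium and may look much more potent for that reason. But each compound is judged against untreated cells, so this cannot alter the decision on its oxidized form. Yet if the two compounds act differently, a convincing ascorbate curve cannot validate a flat one for dehydroascorbic acid. Since a flat curve would end your work on it, what else would show that the cells were really unaffected? Nothing in the plan would, because every measurement relies on esterase activity standing in for cell number.

Reasoning exposes that assumption, but it took an experiment to show that it can fail for this compound. Glioblastoma cultures treated with dehydroascorbic acid can have up to about half the protein of controls missing, and fewer cells, while giving nearly normal fluorescence. Ascorbate tends to lower all these measures together. The mechanism is unknown and the evidence is narrow, so your own plates should decide.

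Run the experiment with sulforhodamine B protein staining added after the fluorescence reading at both times, and verify it against cell counts in matched wells. Apply your cutoff to those measures wherever fluorescence disagrees. I am fairly confident that the unamended plan carries a real risk of discarding an active compound.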